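Anyone collecting blood from a row of mice might suppose that the first tubes can safely sit on ice until the last is filled. In two hours, though, much of the plasma arginine can give way to ornithine, probably through the enzyme arginase. Tubes are affected unevenly, so no single correction repairs the results.

Even purified material can drift. Kept in a refrigerator, the inactive form of the clot-dissolving enzyme urokinase acquires activity, probably as a few active molecules cleave their neighbours. Assays of an old batch therefore exaggerate what the inactive form can do.

Wherever an enzyme retains access to its substrate, a later measurement is liable to find too little starting material and too much product.

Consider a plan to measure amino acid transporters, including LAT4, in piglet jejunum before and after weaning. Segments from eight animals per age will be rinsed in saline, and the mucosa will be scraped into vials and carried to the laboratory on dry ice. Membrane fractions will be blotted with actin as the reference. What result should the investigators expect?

Each vial will probably contain enzyme and substrate together, since scraping is likely to blend damaged cells with mucus and digestive proteases. The transporters stand where arginine and the urokinase precursor stood, open to attack before freezing and after thawing. Full-length bands may be weak and erratic, and a change in digestion at weaning could masquerade as a change in expression. For piglets this remains a suspicion. Nor would quicker handling necessarily help, because the harvest itself probably brings the reactants together.

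In mice, scraping can destroy too much LAT4 for Western blotting, whereas taking time to wash the gut and detach villi gives usable protein and detectable phosphorylation changes. The investigators should try that procedure beside scraping on neighbouring segments. At 0–4°C with inhibitors, they should wipe off mucus, wash small pieces three times in calcium- and magnesium-free PBS, and rotate for 30 minutes in 2 mM EDTA. They should then agitate in fresh PBS until villi appear, and use villi for the cohort if the pilot shows stronger full-length bands with fewer fragments.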